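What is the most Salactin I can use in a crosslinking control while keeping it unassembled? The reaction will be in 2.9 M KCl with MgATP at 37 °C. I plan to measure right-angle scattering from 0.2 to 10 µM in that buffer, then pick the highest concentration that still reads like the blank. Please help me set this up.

Scattering readings come from light deflected by particles, and normally rise as filaments accumulate. Salactin in your buffer, however, can read like the blank while containing pelletable polymer, so your rule could select an assembled sample.

Run the titration with 17.6% PEG 8000 and 3 mM MgATP. After three hours at 37 °C, read at 90° and 315 nm against matched blanks. The start of the rise, around 1 µM, approximates the PEG-free pelleting threshold. Set your PEG-free crosslinking control comfortably below it, at about half the measured value.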